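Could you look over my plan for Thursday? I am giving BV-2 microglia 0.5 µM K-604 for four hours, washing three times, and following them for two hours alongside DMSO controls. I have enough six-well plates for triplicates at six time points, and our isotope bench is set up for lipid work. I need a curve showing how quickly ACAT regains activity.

Most people would first pulse the living cells with labeled oleate. However, cholesterol piles up beside inhibited ACAT, so washout produces a burst above DMSO levels that exaggerates recovery.

Lyse each time point in buffered 2.5% CHAPS and 1 M KCl instead. Transfer 10 µL into 100 µL of phosphatidylcholine/taurocholate micelles containing 1.8 mM cholesterol, which evens out the substrate supply. Incubate with labeled oleoyl-CoA for ten minutes at 37°C, then plot cholesteryl ester per milligram of protein as a percentage of matched DMSO. K-604 inhibition survives this handling, as your unwashed wells should confirm.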